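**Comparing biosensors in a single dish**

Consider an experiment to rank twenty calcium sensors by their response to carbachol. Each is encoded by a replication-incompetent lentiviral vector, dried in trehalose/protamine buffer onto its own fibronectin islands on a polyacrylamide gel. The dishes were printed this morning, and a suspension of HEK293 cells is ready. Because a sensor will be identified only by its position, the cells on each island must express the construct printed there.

Seed gently onto the unrinsed array in complete medium, at about 40% confluence. Keep the dish still for 30 minutes at room temperature, then transfer it smoothly to the incubator without changing the medium.

Washing before seeding or after attachment can increase mixing, possibly by carrying vector or loosely anchored cells to adjacent islands. Undisturbed vector largely remains in place, and the gel already confines growth. The supporting evidence is qualitative and comes from one laboratory, so verify it by comparing the fluorescent fraction on vector-free islands in washed and unwashed dishes.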